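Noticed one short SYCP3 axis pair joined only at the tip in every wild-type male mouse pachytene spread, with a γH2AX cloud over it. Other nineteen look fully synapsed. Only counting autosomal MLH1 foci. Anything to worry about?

No, that's the XY pair, and it looks just as it should. Mice have nineteen autosomal pairs, and the X and Y normally stay synapsed only at the small pseudoautosomal region at one end. Their unsynapsed axes are transcriptionally silenced in the sex body, which is the γH2AX cloud you're seeing. Together with nineteen fully synapsed autosomes, it's a good sign that you're looking at healthy pachytene cells.

Leave the XY out and carry on with your counts:

- Score mid to late pachytene nuclei, since MLH1 foci are still appearing earlier on.
- Count only foci that sit on a SYCP3 axis, in nuclei with all nineteen autosomes traceable.
- Expect roughly 22 to 25 autosomal foci per nucleus, depending on strain, with one or two on nearly every pair.

You'll sometimes see an MLH1 focus right where the X and Y join. That's their normal crossover, so exclude it consistently and say so in your methods, as some published totals include it.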